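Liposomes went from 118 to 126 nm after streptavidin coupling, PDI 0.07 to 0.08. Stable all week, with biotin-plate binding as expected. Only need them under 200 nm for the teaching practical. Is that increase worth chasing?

No, an 8 nm increase is about what you'd expect from adding streptavidin, which is roughly 5 nm across. The PDI is essentially unchanged, the size is stable and they bind biotin, so they're ready for the practical.

- Keep them at 4 °C and don't freeze them, since that can fuse the vesicles.
- Recheck size and binding a day or two beforehand if the class is still weeks away.
- Use the same buffers and blocker as in your successful test, because milk contains biotin and detergents such as Tween can disrupt liposomes.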